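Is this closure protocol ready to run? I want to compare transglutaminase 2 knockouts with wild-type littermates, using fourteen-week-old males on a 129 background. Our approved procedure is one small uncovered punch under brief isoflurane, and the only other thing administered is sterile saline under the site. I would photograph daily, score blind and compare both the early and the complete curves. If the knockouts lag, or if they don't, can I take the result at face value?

Yes, you can run it as written and interpret it normally.

The known trouble with this comparison arises when bupivacaine is injected at the wound site. That slows closure over roughly the first five days and can conceal the difference between genotypes, even when every animal gets the same dose. Experience with it differs between labs, so people who use it should check it against saline. Your mice receive only saline at the site and no bupivacaine by any route. Whether that drug acts on inflammatory cells, on nerves or through local toxicity, it is not there to act, and you have no need for an additional arm.

The ordinary procedure is all you need:

1. Assign coded identities so that whoever outlines the wounds cannot tell the genotypes apart.
2. Wound knockouts and littermates in the same sessions, with the same punch size and position, following your approved anaesthesia and monitoring.
3. Take the first photograph straight after wounding, with a scale in the frame. Repeat it daily from the same distance until the skin has closed.
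4. Outline the open area in each image and divide it by that wound's day 0 area. Every mouse then starts at 1, which allows for small differences in the initial opening.
5. Work out each mouse's area under the curve for days 0–5 and for the complete course, as you intended. With daily readings, average each pair of neighbouring values and add those averages.
6. Compare the genotypes with the mouse as the unit of analysis, and give each difference with its confidence interval.

Larger knockout wounds in the first days mean an early healing delay, even when both groups finish together. Overlapping curves mean that there is no detectable delay in this strain and assay, to the precision your interval shows. Book the surgery with the protocol you have, and report the comparison as it comes out.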